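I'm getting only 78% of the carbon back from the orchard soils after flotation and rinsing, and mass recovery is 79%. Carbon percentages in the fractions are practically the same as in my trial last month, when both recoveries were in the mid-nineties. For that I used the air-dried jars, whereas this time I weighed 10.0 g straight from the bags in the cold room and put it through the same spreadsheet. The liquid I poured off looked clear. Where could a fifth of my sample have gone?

Your missing fifth was almost certainly water. Soil straight from cold room bags is still moist, but your spreadsheet treats the 10.0 g as though it were air-dried. If it held about 1.7 g more water than the jar soil, your usual mid-nineties recovery would drop to 79%. Mass and carbon falling together, with unchanged carbon percentages, is just what that would produce.

You can probably rescue the run without repeating it:

1. Mix each bag and weigh about 10 g into a tared dish, in duplicate. Do this for every bag, because moisture will vary between them.
2. Dry at 105 °C overnight or to constant weight, cool in a desiccator and reweigh. Include some soil from the jars so that you can put both runs on the same basis.
3. Divide dry weight by moist weight and multiply by 10.0 g to get your true starting mass.
4. Recalculate both recoveries from that mass, with bulk carbon and fraction weights on a matching moisture basis. If your spreadsheet works in air-dry weights, air-dry the subsamples or convert using the jar result.

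For example, if 10.0 g dries to 8.3 g, your mass recovery becomes 95% and your carbon recovery 94%. The correction relies on the bags having stayed sealed, so take the subsamples soon.

If the soil loses much less than that, check whether the bags contain stones or roots that were sieved out of the jars and that you removed after weighing. Then rerun one sample, keeping all the poured-off liquid and drying the tube to look for stuck material. With clear liquid and unchanged carbon percentages, a large loss of fines is unlikely.

For the next batch, either use air-dried soil sieved to 2 mm or weigh a moisture subsample alongside each sample, and add a moisture column to the spreadsheet. Air-dried soil is the better match to your trial, since water in moist soil also dilutes the flotation liquid slightly.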